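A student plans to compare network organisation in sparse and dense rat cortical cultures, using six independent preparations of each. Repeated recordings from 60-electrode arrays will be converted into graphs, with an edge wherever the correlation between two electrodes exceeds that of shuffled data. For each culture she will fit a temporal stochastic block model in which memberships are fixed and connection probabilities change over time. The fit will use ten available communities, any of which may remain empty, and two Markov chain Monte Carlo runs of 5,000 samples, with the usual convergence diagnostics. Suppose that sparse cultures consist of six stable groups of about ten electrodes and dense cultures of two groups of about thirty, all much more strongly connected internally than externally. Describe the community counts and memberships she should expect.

The ten available communities set a ceiling on the count, which could force distinct groups to merge. That would require a culture to contain more than ten groups. Here the largest true number is six, and unused communities can stay empty, so the ceiling does not constrain either fit.

With stable, strongly separated groups and converged chains, she should recover six occupied communities of about ten electrodes in sparse cultures, leaving four empty, and two of about thirty in dense cultures, leaving eight empty. Memberships should closely match the true groups, with perhaps an occasional uncertain electrode. The two runs may number the communities differently, but should agree on which electrodes belong together.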